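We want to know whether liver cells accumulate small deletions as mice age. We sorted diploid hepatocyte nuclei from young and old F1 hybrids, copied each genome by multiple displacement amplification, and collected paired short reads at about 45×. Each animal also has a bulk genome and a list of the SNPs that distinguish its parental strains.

Start with a nucleus that has lost 40 bases from its maternal chromosome. Every maternal copy lacks them, whereas an amplification chimera usually leaves intact maternal copies alongside it. This suggests rejecting any candidate with a maternal reference read.

But we observe alignments. A read crossing a real junction can be misplaced or wrongly clipped and so appear intact. Insisting on perfect agreement therefore sacrifices roughly three true deletions in ten. The procedure follows from this.

1. Recover mislabeled support. Build each breakpoint's clipped consensus and accept reads matching above 70% identity, whether clipped within 3 bp or unclipped but mismatching the reference. Add flanking pairs with inserts over three standard deviations above the mean.
2. Require two supporting reads linked to a heterozygous SNP. The better-supported allele marks the deleted chromosome. **At every linked SNP, allow that chromosome one non-supporting read, and allow its homolog no supporting reads.**
3. Reject candidates with over 40% inverted supporting pairs, or internal heterozygous SNPs averaging over 10% minor allele fraction. Remove those present in bulk or lacking informative bulk coverage.
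4. The allowance admits artifacts, so calibrate each nucleus. Let T(c) be candidates with c supporting reads divided by positions with c phaseable reads. Real deletions should arise regardless of depth while errors fade, giving T(c) = k1 + E(c), with E(c) = k2·exp(−k3(c−2)). Fit with nonnegative parameters.
5. Keep calls reaching the smallest threshold at which ΣE/ΣT, summed from there upward, is below 0.1. Exclude nuclei with failed fits or no decay.
6. Compare ages by scaling k1 to the genome, since raw counts cover only phaseable sequence.

Evidence for transfer to new material is thin, so measure recovery of known, phaseable strain deletions with zero and one violation allowed. Check precision against unamplified DNA from a related clone if obtainable, and regard kilobase events as provisional.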